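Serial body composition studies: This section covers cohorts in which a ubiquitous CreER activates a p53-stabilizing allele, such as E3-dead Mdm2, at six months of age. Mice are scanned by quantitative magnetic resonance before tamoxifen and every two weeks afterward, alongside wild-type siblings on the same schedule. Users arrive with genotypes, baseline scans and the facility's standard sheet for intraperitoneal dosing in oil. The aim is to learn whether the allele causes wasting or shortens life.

Wasting seen only in mutants reflects both the allele and its interaction with the way it was induced. Intraperitoneal tamoxifen in oil can severely damage a gut with primed p53 while sparing identically injected siblings.

1. Arrange approval to inject under the skin of the back. This matters most, because it can avoid the gut injury without sacrificing recombination.
2. For animals heavier than 20 g, give 3, 2, 2 and 2 mg on consecutive days. Vary the site and inspect it, since leakage lowers the dose.
3. Run a small pilot with daily weights and histology on days 5 and 10. Scheduled scans would miss early injury, and this advice rests on slender evidence from one allele.
4. Confirm the switch by PCR and p53 accumulation, because uninduced mice also keep their lean mass.
5. Assay plasma lipase, ALT and AST, because normal scans cannot exclude pancreatic or liver injury.
6. Quantify recombination after the final scan, as unswitched cells can repopulate organs.
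7. Investigate early illness by comparing routes at matched dose and recombination, since sibling controls cannot settle its cause.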